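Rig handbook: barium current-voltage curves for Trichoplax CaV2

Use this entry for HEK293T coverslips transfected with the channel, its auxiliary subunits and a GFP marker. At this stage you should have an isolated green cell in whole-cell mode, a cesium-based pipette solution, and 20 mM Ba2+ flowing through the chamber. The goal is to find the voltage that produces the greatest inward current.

1. Record briefly at -100 mV to establish a baseline.
2. **Apply -200 mV for 50 ms in every sweep.** Otherwise, Ba2+ responses fade with repeated stimulation, even with 60 s rests, making late points on the curve falsely small.
3. Jump directly to the test voltage (-50 to +80 mV across sweeps), initially allowing 200 ms so the current can peak.
4. Rest at -100 mV for 30 s, because ordinary inactivation also clears slowly.
5. Inspect the leak and repeat one voltage to verify that both seal and amplitude have held.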